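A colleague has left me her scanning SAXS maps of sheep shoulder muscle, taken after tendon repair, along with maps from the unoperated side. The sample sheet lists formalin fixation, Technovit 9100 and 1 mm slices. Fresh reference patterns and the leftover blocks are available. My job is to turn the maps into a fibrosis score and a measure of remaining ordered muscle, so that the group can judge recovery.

The resin decides how I can score these. If I count collagen-peak pixels, a scarred muscle could score zero, because Technovit 9100 can remove the D-period peaks entirely. If I use native lattice windows, healthy muscle could look destroyed, because its peaks move to about 1.4 times their original q. Neither collagen's sturdiness nor what ethanol alone does would have warned me.

I will start on the unoperated side, since the basis for these expectations is narrow and sheep may differ. Over known connective tissue, I will sum meridional profiles and seek q = 2πn/D for D of 64–67 nm. If orders show, I can fit the fifth and sixth. If not, the fibrosis score must come from collagen staining of the leftover blocks.

For muscle, I will divide the fresh (1,0) and (1,1) positions by 0.7, tune them on equatorial sums, and fit two Gaussians with background and roomy bounds per pixel. I will count pixels whose peaks stand near a √3 position ratio and lie perpendicular to the fibres. Shrinkage of about 30% on both sides would point to processing.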